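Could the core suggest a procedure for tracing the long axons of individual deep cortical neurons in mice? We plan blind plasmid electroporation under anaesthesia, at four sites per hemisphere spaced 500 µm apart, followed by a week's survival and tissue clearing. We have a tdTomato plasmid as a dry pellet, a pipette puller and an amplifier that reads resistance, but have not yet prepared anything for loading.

Crowding is the usual concern in tracing, but your sites comfortably exceed the 200 µm spacing needed to tell them apart.

The open choice is what carries the DNA. Any method that briefly perforates a cell exposes its interior to the carrier, and a carrier that mimics extracellular fluid may then disturb the ion gradients. This is an untested explanation, but the outcome matters to you: on one laboratory's evidence, saline or ACSF pipettes detect mouse cortical neurons perfectly well and fail to label them. You could clear whole brains with no axon to follow.

Please load the plasmid in potassium gluconate internal solution, at 50–300 ng/µl. Ours contains, in mM, 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP and 0.4 Na-GTP (pH 7.3, 290 mOsm). Add dye and filter it. Search at 15 mbar, halt when resistance has climbed 8–10%, and release the pressure without suction. If the cell is quiet, try evoking spikes with 2–5 ms pulses of 10–200 nA, and move on if none come. Electroporate confirmed neurons at about −12 V, using 0.5–2 ms pulses at 50 Hz for one second.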